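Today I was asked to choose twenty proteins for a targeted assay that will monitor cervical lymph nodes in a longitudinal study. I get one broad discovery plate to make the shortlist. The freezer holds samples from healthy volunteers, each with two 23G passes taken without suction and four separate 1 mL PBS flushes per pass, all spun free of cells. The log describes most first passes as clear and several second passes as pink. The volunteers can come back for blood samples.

My shortlist can only include what the discovery plate detects, so tube choice comes first. The clear tubes appeal to me, but microliters flushed into a milliliter are already diluted around a hundredfold. With poor first-pass recovery on top, I could lose good candidates below detection.

I'll default to pass two, flush one, which tends to be richer and more consistent across people. I'll note the pinkness and keep those samples. Later flushes stay in the freezer, since mixing them in would weaken the signal.

I also need to avoid shortlisting blood carryover. I'll fill a matching needle with each volunteer's finger-prick blood, flush it with 1 mL of PBS, and process it like the aspirates. Under one detection rule, I'll rank proteins by how many donors show them in aspirate but not blood. I should expect only a minority to be shared by everyone, and enrichment won't prove local secretion.

Support for the second pass is slim, so I'll reserve wells for some first-pass first flushes and compare abundance, donor correlations, and counts of proteins undetected in blood before committing.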